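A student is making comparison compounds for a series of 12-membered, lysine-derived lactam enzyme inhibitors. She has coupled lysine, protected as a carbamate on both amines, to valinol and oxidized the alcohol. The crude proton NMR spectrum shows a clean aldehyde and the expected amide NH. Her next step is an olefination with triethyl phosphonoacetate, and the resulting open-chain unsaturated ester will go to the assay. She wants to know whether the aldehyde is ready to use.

**1. When do related olefinations need a temporary amide substituent?**

They benefit when a tethered phosphonate must close the 12-membered ring. A 2,4-dimethoxybenzyl group then belongs on the lysine ε-nitrogen, since on the amide beside the aldehyde it can block closure.

**2. Does that apply to her compound?**

It does not. Her phosphonate is a separate reagent and her product is acyclic, so no chain has to fold.

**3. What should she do?**

She should olefinate the fresh aldehyde as planned and confirm the E-alkene by a vinyl coupling near 15 Hz.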